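## Glucose disappears while its carbon stays

When you measure carbon consumption in bacterial cultures, it is usual to count glucose loss as uptake, especially if the genome has no annotated glucose dehydrogenase. In *Burkholderia pseudomallei*, this overstates consumption. As glucose falls, gluconate accumulates in the medium, reaching roughly 30–90% of the supplied glucose, depending on the colony variant. This happens even in strain K96243, which lacks that annotation.

In starvation-induced variants, glucose plus gluconate shows no clear fall during the first five hours of growth. At about 16 hours, anywhere from about 30% to nearly all of that pool remains. Gluconate declines after its peak and is gone by 30–60 hours. That decline is a net change, so it does not tell you when uptake begins. Once gluconate is gone, glucose loss gives the right total.

K96243 isolates recovered from mouse lungs or macrophages lose glucose more slowly but still accumulate gluconate. It usually peaks at around 30 hours, and the combined pool falls mainly between 30 and 60 hours.

The gluconate probably comes from an unassigned glucose dehydrogenase oxidizing glucose. Whether gluconate forms in the periplasm or is made in the cytoplasm and secreted, carbon still in the medium has not been consumed.

The effect holds across colony variants of the clinical strain K96243 and the environmental strain E8 in shaken, citrate-supplemented RPMI with about 11 mM glucose at 37°C. Its extent in other media, at low oxygen or inside a host isn't established, so check before relying on glucose alone there.

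## Counting glucose and gluconate together

Measure both compounds over a time course, and calculate net consumption as the fall in their summed molar concentrations. Proton NMR gives both from the same spectrum. The sum reveals carbon that remains in the medium after glucose has run out. Also check that biomass is plausible given all the carbon removed, including citrate and amino acids.

To find out whether another strain or condition needs this treatment, assay glucose, gluconate and 2-ketogluconate in the starting medium, then in supernatants when glucose is about half gone and nearly gone. Check every variant you compare, because similar glucose curves can hide very different gluconate levels.

In *B. pseudomallei* under the conditions above, 2-ketogluconate is undetectable. If your check finds it, the first thing to try is adding it to the remaining pool, although the accuracy of that correction isn't established.

If gluconate and 2-ketogluconate are both negligible, glucose loss remains a reasonable estimate of consumption. If gluconate accounts for a meaningful share of the missing glucose, use the sum.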